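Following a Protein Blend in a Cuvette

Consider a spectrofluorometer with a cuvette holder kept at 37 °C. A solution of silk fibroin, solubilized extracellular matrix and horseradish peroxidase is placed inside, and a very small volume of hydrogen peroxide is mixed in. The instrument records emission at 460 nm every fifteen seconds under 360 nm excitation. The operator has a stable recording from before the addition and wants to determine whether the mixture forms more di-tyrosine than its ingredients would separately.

Matrix can lose background fluorescence through the same reaction conditions that create di-tyrosine. For matrix alone, write

F(t) = F(0) + G(t) − L(t),

where G is the crosslinking gain and L is the loss, which grows with peroxide dose. Baseline subtraction returns G − L, which can be negative. A peroxide-free cuvette lacks the reaction and cannot supply L.

Therefore, record matrix alone at matching concentration with both reagents. Loss dominates until a minimum at tmin, roughly ten minutes in, although each batch needs measuring. For later times, define

E(t) = F(t) − F(tmin) = [G(t) − G(tmin)] − [L(t) − L(tmin)].

If little further loss occurs, E approximates the gain since tmin. Earlier gain remains inseparable from loss, so report D = F(0) − F(tmin) separately.

Subtract starting values from matched silk and blend recordings to obtain S(t) and B(t), then compare B(t) with S(t) + E(t). Equality is not guaranteed, since silk might increase G through shared crosslinks or decrease L. One signal cannot determine both. If adding D to the blend's plateau alters the conclusion, the comparison is unresolved.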